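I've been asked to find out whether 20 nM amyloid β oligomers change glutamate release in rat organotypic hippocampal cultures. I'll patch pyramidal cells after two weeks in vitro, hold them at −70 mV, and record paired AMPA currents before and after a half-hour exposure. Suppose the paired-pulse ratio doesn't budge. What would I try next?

My measuring device is itself sitting in the treatment. Whenever that's so, a shift in the device can offset a shift in the thing measured, and more replicates only make the wrong answer more precise.

Here the device is the receptor population. Extra release should lower the ratio, but receptors already desensitized by oligomers might lose less between pulses, lifting it again. I could abandon a real effect. That account comes from unreplicated work in mouse slices, and labs differ over whether desensitization lowers the ratio at all, so I'd have to test it in these cultures.

Either way, a flat ratio leaves release undecided. Simply raising the dose won't settle it, since low doses can increase release while 400 nM can reduce it. My next experiment should be pHluorin imaging at the same 20 nM, which reports vesicle fusion directly. As secondary evidence, I'll repeat the pairs with desensitization blocked by 100 µM cyclothiazide in both groups, allowing at least 10 minutes before baseline. The drug can affect release itself, so I'll run time-matched cultures without it too.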